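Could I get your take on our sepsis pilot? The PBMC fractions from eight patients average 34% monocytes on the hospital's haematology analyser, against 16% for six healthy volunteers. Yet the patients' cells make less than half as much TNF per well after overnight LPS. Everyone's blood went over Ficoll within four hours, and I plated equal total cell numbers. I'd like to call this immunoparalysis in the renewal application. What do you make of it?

I wouldn't call it immunoparalysis yet, because I doubt that 34% is all monocytes. In sepsis, low-density and immature neutrophils float with the PBMCs even in fresh blood, and an analyser designed for whole blood can call them monocytes. That's a particular risk on peroxidase-based models such as the ADVIA 120, because neutrophils release myeloperoxidase during isolation and drift into the monocyte gate. Neutrophils make little TNF, so equal total cell numbers could mean fewer monocytes per patient well. They can also suppress the response. True monocyte hyporesponsiveness is plausible too, and you may have both.

If it was an ADVIA, ask for the saved baso channel plots, which reflect nuclear shape. A sizeable polymorphonuclear population would point to granulocytes, though immature ones can read as mononuclear.

I'd separate the explanations in this order:

- Stain the PBMCs for CD45, CD14, CD66b, HLA-DR and viability, then express TNF per live CD14-positive, CD66b-negative monocyte plated. A stained cytospin is the quickest check for granulocytes. Use fresh cells, as freezing preferentially kills them.
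- Measure intracellular TNF in gated monocytes after four hours with 100 ng/mL LPS and brefeldin A. Lower TNF per monocyte, alongside low HLA-DR, would support your claim.
- If flow isn't available, deplete CD66b-positive cells, purify the monocytes and plate equal numbers, checking viability the next morning.

Even three or four new patients with parallel controls would strengthen the renewal. If the deadline comes first, leave out the 34% and write: "Patient PBMC fractions released less TNF after LPS stimulation, consistent with sepsis-associated immune suppression. We will determine whether this reflects monocyte hyporesponsiveness or altered cell composition."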